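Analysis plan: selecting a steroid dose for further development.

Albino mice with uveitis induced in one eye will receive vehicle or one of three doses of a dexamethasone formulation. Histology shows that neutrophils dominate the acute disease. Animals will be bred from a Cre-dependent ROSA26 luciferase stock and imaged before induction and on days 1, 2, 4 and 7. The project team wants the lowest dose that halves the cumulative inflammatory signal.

**Reporter.** We will use LysM-Cre. Suppression can be estimated only if untreated disease is visible in living animals. S100A8-Cre, although nominally more neutrophil-specific, may show no dependable difference between eyes, making an effective dose look useless.

**Qualification.** Because this preference rests on sparse evidence, dosing will wait for a pilot. The score below must rise above baseline and sham levels and parallel flow cytometry, with uveitis verified by optical coherence tomography.

**Score.** Mice with baseline ocular flux over two standard deviations from the genotype mean will be excluded before randomization. At each visit, three or four exposures will be averaged to give D = (induced eye flux − fellow eye flux) / head fur flux. Raw change from baseline is unsuitable because surrounding tissue is bright and varies between visits.

**Decision.** We will integrate each mouse's D over days 0–7 and select the lowest dose whose mean area is at most half that of vehicle, reporting bootstrap confidence intervals.

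**Interpretation.** D reflects relative myeloid signal in and around the eye. Claims about neutrophil numbers will require terminal cytometry.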